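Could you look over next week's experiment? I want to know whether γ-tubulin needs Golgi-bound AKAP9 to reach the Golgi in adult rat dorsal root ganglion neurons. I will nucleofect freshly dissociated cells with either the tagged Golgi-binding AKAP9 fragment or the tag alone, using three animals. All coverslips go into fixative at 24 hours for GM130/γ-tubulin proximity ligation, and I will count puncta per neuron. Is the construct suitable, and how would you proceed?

Yes, use the fragment. It causes trouble when neurons must be followed for days, because it reduces long-term viability and dying cells then pass for cells that cannot start an axon. Such recordings call for fluorescently marked CRISPR knockout. You fix everything at 24 hours, which is within the fragment's useful period.

Split each animal's cells between the two constructs, use no more than 2 µg of total DNA per reaction, and replace the medium after two hours. Fix both groups together, since γ-tubulin recruitment is transient and a timing difference could mimic an effect.

Stain spare coverslips for GM130 and endogenous AKAP9, with an antibody that does not recognise the fragment, to confirm displacement. Include ligation controls that omit each primary antibody. Count puncta blind in intact, tag-positive neurons, and compare the groups within each animal.

Fewer puncta with the fragment would support a need for Golgi-bound AKAP9. Switching to knockout would gain you nothing here, because depletion cannot be assumed by 24 hours and would not be confined to the Golgi.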